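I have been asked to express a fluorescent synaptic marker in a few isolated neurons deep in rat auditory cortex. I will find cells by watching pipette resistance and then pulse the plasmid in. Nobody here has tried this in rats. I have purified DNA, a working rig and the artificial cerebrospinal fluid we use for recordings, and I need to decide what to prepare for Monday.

I'll dissolve the plasmid in potassium gluconate internal solution. Our recording fluid seems natural for a tip outside the cell, but in mouse cortex it can give convincing contacts and virtually no labelling, so the rig would never warn me. I'll stop advancing at an 8–10% resistance rise, test silent contacts with single 2–5 ms pulses of 10–200 nA, and electroporate only those that spike. I am extrapolating from limited mouse evidence, so I'll check expression in two or three rats before booking more.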